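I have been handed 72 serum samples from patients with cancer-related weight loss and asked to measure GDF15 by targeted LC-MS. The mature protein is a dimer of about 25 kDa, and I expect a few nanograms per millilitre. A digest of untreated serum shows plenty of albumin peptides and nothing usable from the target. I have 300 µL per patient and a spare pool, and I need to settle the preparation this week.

The target is small enough to try precipitating the abundant proteins with acetonitrile. My instinct is buffered urea and a mild 50% solvent, but each choice would hurt. Salt makes small proteins precipitate at lower solvent percentages, so GDF15 could follow albumin into the pellet. Stopping at 50% leaves more albumin dissolved. Urea may keep it dissolved too, and acetonitrile already provides partial unfolding.

So I need plain water and 60%. I will mix 100 µL serum, 100 µL water and 300 µL acetonitrile, bath-sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes, and vacuum-dry the supernatant.

The evidence for the salt effect is qualitative, so I will first run the pool at 45–70% in five-point steps, checking both fractions by stained gel and GDF15 immunoblot. I want the lowest percentage that clears albumin and keeps GDF15. If none does, I will try more water.

For recovery, I will compare intact GDF15 spiked before and after precipitation. Reaching 1 ng/mL may also take size exclusion.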